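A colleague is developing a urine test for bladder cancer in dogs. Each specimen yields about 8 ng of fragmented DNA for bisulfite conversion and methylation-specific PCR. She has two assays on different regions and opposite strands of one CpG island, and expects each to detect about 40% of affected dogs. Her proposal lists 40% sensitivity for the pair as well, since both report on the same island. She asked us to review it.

The forecast is probably too low. With so few tumor fragments, assays on separate regions and strands sample different molecules and often detect different dogs. Start from independence: 0.40 + 0.40 − 0.40 × 0.40 = 0.64. To allow for shared tumor shedding, keep about 70% of the gain over the better assay: 0.40 + 0.7 × 0.24, or roughly 57% positive by either. Repeat this for unaffected dogs, because false positives accumulate too. The 0.7 rests on limited human evidence, so she should check it by running both assays on real canine urine.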